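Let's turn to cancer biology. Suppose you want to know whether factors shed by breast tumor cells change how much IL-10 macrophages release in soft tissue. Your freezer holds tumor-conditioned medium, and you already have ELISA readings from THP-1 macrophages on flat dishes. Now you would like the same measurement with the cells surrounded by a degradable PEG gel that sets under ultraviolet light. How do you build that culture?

Most of you would make the macrophages, lift them, and stir them in. But those cells can look excellent in the tube and still die after a cure that monocytes handle well. We suspect the radicals, although lifting injury or the wrong adhesion ligand may play a part. So remember this above everything else: the cells go into the gel as monocytes, and the PMA comes afterward.

Make your precursor in PBS, with eight-arm PEG at 7 mM norbornene groups, degradable crosslinker at 5 mM thiols, and 2 mM each of laminin-derived adhesion peptide and LAP. Suspend 5 million untreated cells per milliliter. Pipette thin gels of 20 to 40 microliters and give them two minutes of 365 nm light at 10 mW/cm².

Now you differentiate. Each gel spends 72 hours in 500 microliters of RPMI with 10% serum and 200 nM PMA, while a few controls go without PMA. Wash at least twice and return to PMA-free medium before applying your tumor medium. If resting secretion is high, try longer washes or a rest period.

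Will it work for you? Labs disagree, and the support comes from one line in one soft gel, so find out. Take confocal stacks on days one, three, and seven, and count the living and the dead. Then check identity. Put about four gels in a milliliter of 300 U/mL collagenase at 37°C for up to half an hour, pipetting every ten minutes. Spin at 150 × g for five minutes, stain CD11b, fix, permeabilize, and stain CD68. On the cytometer, you want cells that resemble dish-grown macrophages and differ from your untreated controls.

Repeat both checks whenever you change stiffness, and express IL-10 per viable cell. Otherwise, you could credit the tumor with a difference that only reflects how many cells were alive.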